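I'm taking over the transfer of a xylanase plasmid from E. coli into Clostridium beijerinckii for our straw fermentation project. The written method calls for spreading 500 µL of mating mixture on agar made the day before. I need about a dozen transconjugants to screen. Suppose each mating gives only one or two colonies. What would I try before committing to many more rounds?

I'd look at plate age and volume. In helper-assisted matings into one C. ljungdahlii strain, fresh agar and large spreading volumes each reduce the transconjugants obtained from the same cells. That isn't established for C. beijerinckii, but just repeating our method could mean repeating an avoidable loss. If yields are poor, I'll divide one mixture equally, plate half our usual way, and spread the other half in 100 µL on well-dried, anaerobic, two-week-old agar. I'll select both identically, count transconjugants, and carry on with whichever condition gives more.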